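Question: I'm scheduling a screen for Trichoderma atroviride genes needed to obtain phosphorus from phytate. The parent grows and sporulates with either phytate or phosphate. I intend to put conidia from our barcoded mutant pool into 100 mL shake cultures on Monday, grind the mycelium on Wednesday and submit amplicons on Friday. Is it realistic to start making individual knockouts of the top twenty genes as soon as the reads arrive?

Best answer: Only if a second run would pick much the same twenty, and Wednesday's harvest makes that doubtful. You'd be sampling growth that stays physically linked from start to finish. Where lineages can't split up and be reshuffled, a random early lead or lag may end up looking like an inherited difference.

Hyphal growth and fusion probably have that effect in your species, whose liquid-culture scores can correlate at a mere 0.1 between replicates. Many of your knockouts could be aimed at genes unrelated to phytate.

Rebuild the week around plates and a harvest of newly made conidia. This gives around 0.6 in sugar screens, so treat your first phytate run as a pilot. Have fresh spores ready on Monday evening, keep some as the reference, and spread the rest on phytate agar and matching phosphate agar. At 28 °C, new conidia should be mature on Friday morning, about 84 hours later. Mix each replicate's spores and extract those. The phosphate plates let you discard mutants that are just bad at sporulating. Start knockouts once replicates agree, choosing genes with several insertions depleted against both phosphate and the reference.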